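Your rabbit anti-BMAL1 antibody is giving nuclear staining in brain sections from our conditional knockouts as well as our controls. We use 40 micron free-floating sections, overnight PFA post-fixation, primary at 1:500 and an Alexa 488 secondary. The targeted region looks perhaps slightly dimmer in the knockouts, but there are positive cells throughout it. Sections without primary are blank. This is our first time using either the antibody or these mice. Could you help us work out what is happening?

The likeliest explanation is that you are seeing real BMAL1 in cells that Cre does not target. Most neurons and glia express it, so deletion in one population leaves positive nuclei throughout the region and only slight overall dimming. Your blank sections rule out secondary background and autofluorescence, but do not establish the primary's specificity.

The quickest test is to co-stain for the targeted cell type, or use a Cre reporter, with DAPI. Take thin confocal optical sections, since overlapping nuclei in 40 microns can hide negative cells, and count the BMAL1-positive fraction of marked cells in about three mice per genotype. If those cells lose staining while their neighbors retain it, both the antibody and the mice are working.

If the marked cells remain positive, consider these causes in order:

- Recombination may be incomplete, which usually gives a mixture of bright and negative nuclei. Reconfirm Cre and flox/flox genotypes, and run PCR for the deleted allele on that region. With inducible or viral Cre, check delivery and allow three to four weeks. With some drivers, such as Crh-IRES-Cre, one copy may be too weak to remove BMAL1. This varies between labs, so stain mice with one and two copies side by side. Adopt two only if the insertion leaves its host gene working and homozygous Cre-only controls are normal.
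- The primary may bind nonspecifically at 1:500. Try 1:1,000, 1:2,000 and 1:5,000 for 24 to 48 hours at 4°C in 5% normal serum and 0.3% Triton X-100, looking for a dilution that separates the genotypes.
- The antibody may recognize a residual truncated protein. The common floxed allele removes the exon encoding the basic helix-loop-helix domain, so compare your allele with the immunogen on the datasheet.

Overnight post-fixation is reasonable, although 4 to 6 hours may improve a weak signal. Collect both genotypes at the same time of day, because BMAL1 levels cycle, and stain and image them together with identical settings.

If the result is still unclear, global Bmal1 knockout sections are the best specificity control, and BaseScope against the floxed exon checks deletion without any antibody. You are also welcome to send us the lot number, Cre line and images for review.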